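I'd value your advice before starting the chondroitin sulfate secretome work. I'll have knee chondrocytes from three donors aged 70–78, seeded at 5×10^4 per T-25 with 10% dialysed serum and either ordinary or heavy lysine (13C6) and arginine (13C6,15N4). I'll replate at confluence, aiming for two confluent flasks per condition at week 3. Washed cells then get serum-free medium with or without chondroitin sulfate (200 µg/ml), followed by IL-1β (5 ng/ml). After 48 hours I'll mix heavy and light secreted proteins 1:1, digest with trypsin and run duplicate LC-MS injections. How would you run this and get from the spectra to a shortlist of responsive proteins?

If your shortlist turned out wrong despite agreeing injections, I would first suspect leftover light protein in the heavy culture, since both injections would share that bias. It would take roughly 10% unlabelled protein to shift ratios by about 20%. But a confluent T-25 holds roughly one to two million chondrocytes, so reaching two flasks from 5×10^4 cells means five or six doublings. Dilution alone leaves about 1–3% old protein, and turnover and fresh secretion lower that further. Provided these older donors' cells reach your target, labelling should be ample, and an unmixed heavy aliquot will confirm it.

That check could miss conversion of heavy arginine to proline, which splits the heavy signal of proline-rich peptides such as those from collagens. Look for satellites about 6 Da heavier, and include roughly 200 mg/l unlabelled proline in both media, which usually makes this negligible. Residual serum and any protein in the chondroitin sulfate would also appear light, but they would fail to reverse when you swap labels.

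I would go ahead, swapping labels within each donor if cell numbers allow. Keep the pretreatment interval identical, give both arms IL-1β, and check viability at 48 hours. Clear the media, mix equal protein amounts, concentrate, reduce, alkylate and digest. Search in MaxQuant or similar against human and contaminant sequences, with Lys+6, Arg+10, variable hydroxyproline and a 1% false discovery rate. Drop peptides shared with bovine serum proteins and require two unique quantified peptides. Convert to log2 treated/untreated ratios, median-centre them and average the injections into one value per donor. Shortlist secreted or matrix proteins changing by roughly 1.5-fold or more, in the same direction across all three donors and both label orientations, and inspect single-channel hits separately. Confirm the leaders by ELISA or immunoblot, describing them as responses of expanded, IL-1β-stimulated chondrocytes.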